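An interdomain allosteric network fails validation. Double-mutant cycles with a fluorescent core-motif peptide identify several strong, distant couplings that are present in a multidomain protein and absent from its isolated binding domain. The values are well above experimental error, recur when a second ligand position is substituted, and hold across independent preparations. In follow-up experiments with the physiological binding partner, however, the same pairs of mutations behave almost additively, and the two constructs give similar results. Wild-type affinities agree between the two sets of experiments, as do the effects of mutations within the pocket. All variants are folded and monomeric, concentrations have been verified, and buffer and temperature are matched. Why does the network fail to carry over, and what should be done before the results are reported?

The couplings most likely belong to the reporter complex. The dye may contact the additional domains, or the short peptide may permit a binding mode that the partner's flanking regions suppress. Substituting a second ligand position excludes neither, because both label and truncation remain, and matching wild-type affinities need not mean matching energetics.

Repeat the strongest cycles and one additive control in both constructs, using unlabeled core and extended peptides, by calorimetry or competition. Couplings that vanish without the dye indicate a label artifact, which moving or changing the dye should confirm. Couplings that survive but disappear on extension are real but specific to the minimal motif. If both peptides retain them, examine the partner's more distant contacts.

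Report both datasets, with the peptide's length and label in the conclusion itself, and claim a physiological network only where the physiological partner supports it.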